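It is easy to misread bright spots of α-synuclein, in yeast with faulty lipid production, as something peculiar to that protein. A soluble comparison protein forms none, after all. Yet a normally harmless protein tethered to the same membrane forms them too, because these cells struggle with membrane-bound proteins in general.

Biochemists face a similar trap. A reaction that builds chains of the protein ubiquitin can stop when its carrier protein is omitted, apparently proving that the carrying matters. With one truncated enzyme, however, even a carrier that can't be loaded will do, for unknown reasons. Each control differs from the test in more ways than intended.

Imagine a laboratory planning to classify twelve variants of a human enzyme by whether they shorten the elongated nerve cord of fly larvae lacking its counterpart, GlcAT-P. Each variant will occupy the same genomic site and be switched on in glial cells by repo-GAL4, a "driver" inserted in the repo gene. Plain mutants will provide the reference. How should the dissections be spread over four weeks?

Like the membrane load or the carrier's mere presence, the driver is a passenger missing from the reference group. It damages a gene that glia need. Here the passenger happens to conceal activity: one copy makes the mutant cord almost half as long again. The evidence is slim, and the damaged gene is only the suspected reason. But a variant that wins back all that length would tie with plain mutants and be labelled dead.

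The timetable must therefore begin with breeding mutants that carry the same driver chromosome and no variant. Then dissect three variants a week, always alongside fresh larvae of that genotype and normal larvae. Score each variant by how far it shortens the cord relative to that week's driver-carrying mutants.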